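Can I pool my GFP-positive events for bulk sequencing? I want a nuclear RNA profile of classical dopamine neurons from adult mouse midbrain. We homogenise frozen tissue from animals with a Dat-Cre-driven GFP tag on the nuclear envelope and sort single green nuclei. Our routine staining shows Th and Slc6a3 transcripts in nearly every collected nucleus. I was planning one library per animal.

Yes, pool them. The setup that causes trouble is an adult whole-cell sort on Pitx3-eGFP alone. That reporter includes Dat-low neurons, roughly half lacking dopamine machinery, and dissociation and sorting can turn them from a small minority into most of the sample. Such pools need another identity marker and a comparison with tissue.

Your label is driven by Dat, so it largely spares those cells, as your staining confirms. Keep your usual gates, treat animals as replicates, and describe the result as a nuclear profile of Dat-Cre-labelled neurons.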